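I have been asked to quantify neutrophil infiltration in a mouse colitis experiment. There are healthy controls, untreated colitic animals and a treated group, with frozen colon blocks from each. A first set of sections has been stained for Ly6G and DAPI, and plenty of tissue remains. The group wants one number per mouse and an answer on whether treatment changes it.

The usual approach is to count every Ly6G-positive cell, but in mouse colon that includes epithelium. Distal absorptive colonocytes express Ly6G strongly, as RNA and protein, even in health, while proximal epithelium shows little or none. They could supply most of my positive cells.

I cannot subtract the healthy value, because these colonocytes can expand with inflammation or disappear with ulceration. A treatment that preserves the lining could seem to increase infiltration. Isotype controls and stricter thresholds will not help either, since the expression is real.

What I need most is an independent neutrophil marker and a way to exclude epithelium.

1. I will stain new sections for neutrophil elastase, EpCAM and DAPI. Myeloperoxidase is my fallback, although it also labels some monocytes.
2. I will pilot the panel on healthy proximal, healthy distal and inflamed colon, adding Ly6G to see whether our clone and fixation detect the epithelial signal.
3. I will sample at a fixed distance from the anus, so that regional differences do not become group differences.
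4. I will classify epithelial cells first, then count only EpCAM-negative, elastase-positive cells, confirming ring-shaped or lobed nuclei in a subset.
5. I will score neutrophils within epithelium and crypt abscesses by hand, because neighbouring signals overlap there.
6. I will divide each mouse's total by the length of muscularis mucosae examined, since oedema inflates area.

If restaining fails, I will restrict automated Ly6G counts to lamina propria and submucosa.

The expression evidence comes from small groups of female BALB/c mice, and this counting procedure has not been benchmarked, so I need my own check. Healthy distal colon should score near zero. If counted cells form continuous rows along the surface or crypts, I am probably still including colonocytes.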